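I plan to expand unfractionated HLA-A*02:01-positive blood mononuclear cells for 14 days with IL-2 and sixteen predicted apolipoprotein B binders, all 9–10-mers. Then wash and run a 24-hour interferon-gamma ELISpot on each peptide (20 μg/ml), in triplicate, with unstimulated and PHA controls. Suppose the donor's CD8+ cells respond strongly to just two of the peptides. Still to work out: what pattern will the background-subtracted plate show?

Peptides of 9–10 residues load directly onto surface HLA class I. Over 14 days with IL-2, the CD8+ cells that recognise them multiply, and on restimulation each cell secreting interferon-gamma leaves a spot.

The culture also contains CD4+ cells, and a spot does not identify its source, so could they add positives? Class II presentation usually needs a nine-residue core in the right register plus flanking residues, typically 13 or more in all. Peptides this short, chosen for HLA-A*02:01 binding, generally stimulate CD4+ cells poorly, so they are unlikely to alter the pattern.

The plate should therefore show two clear positives. All three wells for each recognised peptide will have spot counts well above background, although the two need not be equal. The other fourteen peptides will sit near zero after subtraction, with small positive or negative values from well-to-well scatter. Unstimulated wells define that zero, and PHA wells should be crowded or confluent. The counts will describe the expanded culture, with the two peaks identifying the peptides its CD8+ cells recognise.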